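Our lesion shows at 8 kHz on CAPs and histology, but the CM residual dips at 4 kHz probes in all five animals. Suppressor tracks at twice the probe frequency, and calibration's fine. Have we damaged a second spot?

Probably not. With a 4 kHz probe, your suppressor sits at 8 kHz, right on the lesion. The residual is the part of the probe response that the suppressor removes, so it comes from hair cells driven by both tones. The 4 kHz wave passes through the 8 kHz region and generates CM there, which the suppressor normally reduces by saturating those cells. With them damaged, there is less to remove. An 8 kHz probe can look normal because its 16 kHz suppressor tests healthy cells farther toward the base.

To confirm it:

1. Replot your existing data against suppressor frequency. The dip should line up with each animal's CAP loss and histology. If the lesions vary a little in position, see whether the dips follow them.

2. In the next animal, fix the probe at 4 kHz and sweep the suppressor from about 5 to 16 kHz in quarter-octave steps, then repeat with a 3 kHz probe. The dip should stay near an 8 kHz suppressor both times. Run an unexposed ear too, since interference between CM sources can make notches in healthy ears.

3. If you want a direct test of the 4 kHz place, use a probe at 30 to 40 dB SPL with a suppressor about 50 Hz away and 20 to 25 dB stronger. Expect a small residual even in healthy ears, so average generously and compare with controls.

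I'd only pursue a second lesion if the dip stayed at 4 kHz probes across suppressor ratios and was absent in controls. In that case, recheck stereocilia in that region, because hair cell counts can miss damage to surviving cells.

For future maps, use the lowest suppressor level that gives a clean residual, since louder ones spread basally and blur the location. Also move the ratio slightly off two, to about 2.1, so the suppressor doesn't coincide with the probe's second harmonic or put their difference tone on the probe frequency.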